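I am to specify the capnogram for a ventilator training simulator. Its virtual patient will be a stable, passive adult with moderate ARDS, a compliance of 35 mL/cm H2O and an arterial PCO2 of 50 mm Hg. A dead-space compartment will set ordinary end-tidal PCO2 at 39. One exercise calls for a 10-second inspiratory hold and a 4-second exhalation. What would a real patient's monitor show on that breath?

I notice that the model is tuned at one timescale and then run at a much longer one. A permanent loss and an unfinished process can fit the same short measurement, yet they diverge once there is time for the process to finish.

My compartment assigns all 11 mm Hg to permanent dilution. In real lungs, a pause probably lets gas mix, reopens some units and brings alveolar PCO2 towards venous, while the long exhalation drains slow regions. Even if I let CO2 accumulate during the hold, the simulator could read 5 mm Hg or more too low, and trainees would learn that the gap always survives.

I can't derive the right figure from that reasoning. The clinical evidence, which is sparse, is that this manoeuvre erases essentially the entire average gap in non-severe ARDS and overshoots by 1–2 mm Hg. So I will stop representing the gap as fixed dead-space dilution and make it depend on breath timing. The first exhalation after the hold should end at 51–52 mm Hg, with a standard deviation of about 3 across simulated patients.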